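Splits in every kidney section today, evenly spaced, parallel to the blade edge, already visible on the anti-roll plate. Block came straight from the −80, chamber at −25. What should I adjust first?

Adjust the temperature first, because the block is almost certainly too cold. Kidney straight from −80 °C is brittle and fractures at regular intervals as it bends over the blade, and −25 °C is on the cold side even after it equilibrates. Set the chamber, and the specimen head if it has its own control, to about −18 °C. Leave the block there for 30 minutes, or nearer 45 if it is large.

Then trim off the damaged face, discard the first few sections and cut at about 10 µm with a slow, even stroke. If splits remain, warm in steps of 2 °C towards −15 °C. If sections start to wrinkle, compress or stick, you have gone too far.

For a quick check, hold a gloved thumb against the block face for two or three seconds and cut again, with the handwheel locked and the blade guarded while your hand is there. If the next section or two improve, temperature is the cause. Use that only as a test, especially if you need labile molecules, since it can thaw the surface.

If warming makes no difference, the next suspect is vibration, which tends to give alternating thick and thin bands, sometimes with an audible buzz. Tighten the chuck, blade clamp and holder base, clear any ice or debris beneath the blade, and check that the block is firmly frozen to the chuck. Remount it if there is any movement. After that, try a fresh blade and return the clearance angle to the manufacturer's setting for your holder. The anti-roll plate can wait, as damage there usually makes scratches perpendicular to the blade edge.

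Should the problem persist, cut a block that you know behaves well. If it also splits, the cryostat needs attention. If it cuts cleanly, your kidney may have cracked during freezing, so trim deeper or use another piece. Next time, put the block in the cryostat before setting up your slides.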